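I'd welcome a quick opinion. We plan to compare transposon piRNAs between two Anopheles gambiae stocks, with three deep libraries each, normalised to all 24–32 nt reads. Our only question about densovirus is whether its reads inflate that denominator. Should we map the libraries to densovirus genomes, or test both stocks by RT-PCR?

This resembles judging presence from a signal that also depends on what cells do with the target, which can hide real positives. The copper pump ATP7A, for instance, can be plentiful yet invisible to staining when it disperses from the Golgi. Likewise, mosquito cells can carry densovirus without yielding viral small RNAs, so an empty search cannot establish that they are uninfected.

Your question, however, concerns only the reads. A virus that yields none adds nothing to the denominator, so a hidden infection cannot change the answer. Go ahead and map, count the densoviral 24–32 nt reads in each library, and subtract them before normalising. If there are none, use the totals as they stand.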